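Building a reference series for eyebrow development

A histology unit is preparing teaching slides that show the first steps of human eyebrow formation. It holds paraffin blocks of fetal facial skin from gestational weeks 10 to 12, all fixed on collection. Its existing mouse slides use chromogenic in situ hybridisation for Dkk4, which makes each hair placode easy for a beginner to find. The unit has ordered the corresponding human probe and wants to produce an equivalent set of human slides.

The unit should expect the human DKK4 slides to be blank. Although abundant in mouse placodes, DKK4 is essentially undetectable in sections of uncultured human fetal skin. Other WNT targets are expressed in human placodes, and the reason for this exception is unknown. Screening tissue by endpoint RT-PCR offers no assurance, because it amplifies transcripts too scarce to stain.

Begin with human expression data, inspecting raw counts and the fraction of placode cells positive for each candidate. Calculate average log2 fold change × (fraction positive in placode / fraction positive in interfollicular epidermis), and shortlist genes scoring above 1.5. Confirm each in tissue, since mismatched stages or comparisons of nuclei with whole cells can mimic species differences.

Next, choose uncultured blocks old enough to contain placodes. These appear around week 10 in the eyebrow and upper lip, week 12 in the scalp, and weeks 13–14 in the trunk.

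Most importantly, locate placodes independently with EDAR, FGF20 or SHH on the same or adjacent sections. These probes confirm RNA preservation and will also supply the teaching slides.

To interpret a blank DKK4 slide, prove that the probe works. Culture fresh human fetal skin on filters at 37°C for about 20 hours in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside a vehicle control. Process both like the archived blocks.

Finally, display four preparations using species-matched probes. Expect strong signal in embryonic mouse skin, background in uncultured human skin, weak signal after vehicle culture, and clearly increased signal after stimulation. If stimulated skin stains and native EDAR-positive placodes do not, label DKK4 as below detection. If stimulated skin is also blank, troubleshoot the probe and stimulation first.

The evidence is limited to first- and second-trimester skin and is thin, so these controls matter. Trace expression, transient expression and a functional role remain possible.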